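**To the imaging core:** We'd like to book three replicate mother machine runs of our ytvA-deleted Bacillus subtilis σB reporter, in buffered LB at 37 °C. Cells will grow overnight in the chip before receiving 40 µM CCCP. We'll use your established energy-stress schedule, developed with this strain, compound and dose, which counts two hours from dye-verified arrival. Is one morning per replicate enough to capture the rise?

**Reply:** Long tubing can eat into a booking, but your clock starts at verified arrival.

Reusing a short observation window always makes us check what it was built for. It misleads when the new case responds more slowly than the original, because recording stops while capable cells still look inactive. That happens with 60 µg/ml mycophenolic acid, which takes about 190 minutes to give half-maximal σB signal and must be scored hours later, on its sustained plateau.

Your runs contain no slower case. The strain, compound and dose are the ones behind our schedule, and 40 µM CCCP gives a transient response that is half-maximal in about 20 minutes.

Book the three mornings. Record a baseline, image every 10 minutes through the standard two hours, and subtract each lineage's baseline to plot the rise.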